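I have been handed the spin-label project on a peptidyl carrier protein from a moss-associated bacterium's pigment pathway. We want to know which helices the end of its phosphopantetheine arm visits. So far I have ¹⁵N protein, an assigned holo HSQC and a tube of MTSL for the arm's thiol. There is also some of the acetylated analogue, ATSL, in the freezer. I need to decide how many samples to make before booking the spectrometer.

What does my subtraction assume? It assumes that the arm behaves identically with and without the radical. ATSL looks close enough, but on a mobile arm its different head group could stick to the protein and create two long-lived states. The peaks I care about most would double, while the mass would still show one species. Dividing by one component would roughly double my intensity ratios and make the distances too long.

Reduced MTSL differs by just one hydrogen, so I need only one sample. I will label reductant-free protein, remove free MTSL and finish every paramagnetic measurement. Then I will add fivefold excess ascorbic acid from a 200 mM stock and wait two hours at 25 °C. I cannot substitute DTT or TCEP, since they would detach the label.

Once the pH is checked and the bleached peaks have finished returning, I will remeasure and take Γ₂ = R₂(paramagnetic) − R₂(reduced).

The evidence against ATSL is narrow, and sticking is only the likely explanation. I will overlay my own reference on holo and require single peaks.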